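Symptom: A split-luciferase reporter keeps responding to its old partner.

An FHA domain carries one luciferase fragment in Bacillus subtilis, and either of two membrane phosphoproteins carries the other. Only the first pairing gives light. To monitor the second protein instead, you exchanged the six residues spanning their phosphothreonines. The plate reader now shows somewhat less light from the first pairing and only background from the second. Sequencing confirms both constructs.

Likely cause: A short motif need not decide which whole protein an FHA domain binds. The first partner may offer a second binding surface, or may supply most of the accessible phosphothreonine. Further motif edits would address neither.

Remedy: Confirm that both chimeras are phosphorylated, and that changing the first partner's threonine to alanine removes its signal. Then model the domain against each complete phosphoprotein. Compare interfaces and predicted aligned errors, since overall confidence may be similar, and find contacts outside the motif that only the first partner makes.

Mutate that contact on the partner, on the domain, and on both. Reduced light from each side supports it, provided phosphorylation and protein levels hold and nothing aggregates.

Also try FHA domains with other peptide preferences. If all favor the first partner, suspect phosphosite availability, although tag geometry also affects luminescence.

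Transferring the extra surface with the motif is unproven. Attempt it with the original site removed, and require new light to depend on the kinase and the new threonine.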